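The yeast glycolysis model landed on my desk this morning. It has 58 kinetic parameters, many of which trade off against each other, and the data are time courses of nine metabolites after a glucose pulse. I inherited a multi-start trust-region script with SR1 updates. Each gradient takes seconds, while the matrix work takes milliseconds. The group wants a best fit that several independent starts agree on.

My first instinct is to solve every subproblem exactly, since the algebra is free. But SR1 only estimates curvature, and an exact step pursues its mistakes too, including negative curvature that leads nowhere useful. That probably explains why exact steps usually buy fewer successful starts per gradient evaluation. I will search a plane instead.

From gradient g and SR1 matrix B, I need ĝ = Dg and H = DBD + diag(|g|), where diagonal D holds the square roots of the distances to the downhill bounds. I orthonormalize ĝ and −H⁺ĝ into Q, replacing the latter with the lowest eigenvector when H is indefinite. Then I minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ inside the radius and move by DQq. If that crosses a bound, I take whichever truncated, reflected or constrained gradient step predicts the largest decrease.

Reports conflict, so I will try both solvers on the same starts. I will count finishes within two negative log-likelihood units of the overall best, both outright and per gradient evaluation. Only a clear win sends me back to exact steps.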